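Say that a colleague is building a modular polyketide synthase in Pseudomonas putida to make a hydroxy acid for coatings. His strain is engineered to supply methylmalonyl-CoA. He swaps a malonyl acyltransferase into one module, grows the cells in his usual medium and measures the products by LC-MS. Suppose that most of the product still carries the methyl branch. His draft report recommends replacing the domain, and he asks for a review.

**Review.** The recommendation is premature, because a product ratio from cells can reflect precursor supply as well as the enzyme. In propionate-fed E. coli, a usable malonyl acyltransferase can give mainly methyl product when malonyl-CoA is limiting. This is not established for his host and synthase, but it is good reason to check before rebuilding.

He should express the malonate importer MatC and the malonyl-CoA ligase MatB from a promoter suited to his host. Keeping everything else constant, he should then compare triplicates with and without neutral disodium malonate, starting at 20 mM, and report both titres and their molar ratio.

More desmethyl product and a better ratio would justify routine supplementation. Loss of methyl product alone would call for a look at growth and methylmalonyl-CoA supply. If both products stay level, he should measure malonyl-CoA by LC-MS. An unchanged pool calls for adjusting expression or dose, whereas a larger pool directs attention to the enzyme.

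The report should describe the domain as undetermined and propose this comparison as the next experiment.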